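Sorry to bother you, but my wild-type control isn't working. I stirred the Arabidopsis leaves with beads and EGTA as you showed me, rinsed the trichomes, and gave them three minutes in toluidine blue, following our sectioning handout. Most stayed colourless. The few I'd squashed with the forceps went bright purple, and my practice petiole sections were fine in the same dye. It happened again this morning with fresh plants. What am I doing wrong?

Probably just too short a stain. Gently stirred trichomes need about an hour, probably because their intact cuticle slows the dye, and the handout is meant for sections, whose walls are exposed. Your purple squashed cells and good petioles fit that nicely.

Next time, mix 20 µl of rinsed trichomes with 20 µl of 0.02% aqueous toluidine blue in a closed tube and leave for 60 minutes in the dark at room temperature. Rinse briefly and mount in water, since alcohol removes the dye. Most should be pink-purple.

If they're still pale, try two hours, with a vortexed sample as a positive control. Failing that, try about 0.01% Tween 20 for wetting, or 30 minutes in 70% ethanol and a water rinse before staining.

Treat your mutants identically, check that their staining has levelled off too, and score whole trichomes, pale ones included. Otherwise damage or a leakier cuticle could pass for a wall difference. And it's no bother!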